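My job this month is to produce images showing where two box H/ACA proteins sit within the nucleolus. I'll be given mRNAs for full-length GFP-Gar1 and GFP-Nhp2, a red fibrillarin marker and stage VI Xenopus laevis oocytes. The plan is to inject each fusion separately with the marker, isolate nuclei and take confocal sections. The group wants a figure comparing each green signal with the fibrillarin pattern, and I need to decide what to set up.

These images arise when the oocyte translates injected mRNA, the new fusion enters the nucleus, and it builds up in nucleoli above the surrounding level. That last step can fail for a true resident. It is what I'd expect with tagged Dkc1 or Nop10, and it is why an oocyte negative alone can't exclude a protein from the nucleolus.

My two proteins are Gar1 and Nhp2, though. They belong to the same complex as those two, but both accumulate in oocyte nucleoli, and I'm not using them to infer anything about their partners. Oocytes suit this job, and their large nucleoli will help with the figure.

I'll inject 10 nL of mRNA at 100 ng/μL and allow two days for expression, within the usual 24–72 hours. Then I'll isolate nuclei in oocyte Ringer's solution. If nucleoplasmic fluorescence hides the detail, I'll leave them in that solution for 20 minutes to let soluble protein out. I'll order the oocytes, collect both channels and build the figure as planned.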